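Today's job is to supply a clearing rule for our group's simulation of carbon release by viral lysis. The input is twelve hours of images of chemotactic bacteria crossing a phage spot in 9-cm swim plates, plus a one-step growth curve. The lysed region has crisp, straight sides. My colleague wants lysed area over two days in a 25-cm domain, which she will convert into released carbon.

A quick triangular extrapolation would make cleared area grow with distance squared, and could badly inflate her carbon budget. Killed cells leave attractant behind, which steers the surviving flanks toward each other. Once they rejoin, a narrow infection can ride along with the front, adding trail area only in proportion to distance.

I therefore need a reaction-diffusion-advection model that is capable of closing the gap. I will give nutrient and attractant separate fields, and let infected cells keep swimming and consuming. I will also split infection into L ≈ 1/CV² stages, where CV is the latent period's coefficient of variation, estimated from the growth curve. A merged resource or a single exponential stage could match our short movies while wrongly keeping the wedge open.

Our dishes cannot validate the late behavior, so I will request 48 hours of imaging on an oil-covered 24-cm plate. I will hand over a constant trail width only if the gap plateaus and the infection keeps pace with the front. Later lysis behind the front needs its own tally.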